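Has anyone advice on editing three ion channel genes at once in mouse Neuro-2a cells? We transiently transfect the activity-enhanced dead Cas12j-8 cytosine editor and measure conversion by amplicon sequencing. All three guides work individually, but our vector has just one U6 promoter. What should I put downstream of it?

Start with just three repeat-spacer units and a terminator. People add tRNAs or ribozymes because Cas12j requires active RuvC for guide processing in a tube, but this dead editor can edit from plain arrays in HEK293T cells at roughly single-guide levels. Even the 3′ HDV ribozyme seems optional.

Support is thin and may not extend to Neuro-2a, so run your guides singly and mixed alongside the array, matching editor and total guide DNA. If the array keeps up with the mixture, use it. Save extra processing parts for a reproducible shortfall.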